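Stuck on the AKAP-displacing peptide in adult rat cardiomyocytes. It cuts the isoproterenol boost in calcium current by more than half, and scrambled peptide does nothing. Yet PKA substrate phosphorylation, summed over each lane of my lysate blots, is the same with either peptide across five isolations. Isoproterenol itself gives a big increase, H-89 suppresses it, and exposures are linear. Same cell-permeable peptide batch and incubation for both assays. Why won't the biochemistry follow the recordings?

Your two results are probably both right. The peptide displaces PKA from its anchors without inhibiting the enzyme, so it mainly affects substrates that need PKA close by. The calcium channel complex contributes a tiny fraction of the lane signal, which is dominated by abundant proteins such as myosin-binding protein C and troponin I. With strong stimulation, those can still be phosphorylated, and even complete loss at the channel would disappear in the sum.

I would measure phosphorylation at the channel instead. The most relevant target is Rad, whose phosphorylation by PKA relieves its inhibition of CaV1.2. Try a Phos-tag gel blotted for Rad, using EDTA-free lysates with fresh phosphatase inhibitors and a phosphatase-treated control. Alternatively, immunoprecipitate CaV1.2 and compare phospho-Ser1928 with total channel. That site reports local PKA activity, although it is not required for the cardiac current increase.

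Compare active and scrambled peptide, each with and without isoproterenol, matching the timing and temperature of your recordings. Include a submaximal dose, around 3 to 10 nM, because saturating cAMP can override the need for anchoring. Blot phospholamban Ser16 and troponin I Ser23/24 alongside. A fall in Rad phosphorylation with those largely preserved would support a local effect. Meanwhile, requantify your existing blots band by band, since summing may have hidden a change.

If the channel readouts are also flat, consider the cells being sampled. You patch selected healthy rods, whereas the lysate includes everything, and a dense suspension can receive less peptide per cell. Plate on laminin, wash off dead cells and check uptake with labeled peptide. A membrane-targeted PKA FRET reporter compared with a cytosolic one is a good fallback, though it requires viral expression and a day or two in culture.

It is also worth recording with forskolin or cAMP in the pipette. If the peptide still blunts the response, its effect lies downstream of the receptor, as expected for displaced PKA.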